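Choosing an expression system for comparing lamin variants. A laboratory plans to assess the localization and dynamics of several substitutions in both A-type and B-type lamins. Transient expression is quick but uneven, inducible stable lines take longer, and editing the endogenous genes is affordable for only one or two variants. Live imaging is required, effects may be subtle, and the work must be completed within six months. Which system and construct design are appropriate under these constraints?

I would use doxycycline-inducible stable pools for the whole panel and save endogenous editing for the one or two most informative variants. Pools are ready in about a month and let you control expression, which matters because excess lamin distorts nuclei and can swamp subtle effects.

1. Choose one flat, easily imaged line, such as U2OS, and deliver an all-in-one Tet-On vector by piggyBac or lentivirus at low copy number. A single-site landing pad is better if you already have one working.

2. Put mEGFP at the N terminus with a short flexible linker. C-terminal tags block CaaX processing of lamin A and the B-type lamins. Express lamin A from the full prelamin A sequence so it matures normally.

3. Include the matched wild type for each isoform and a known assembly mutant. For B-type lamins, also make every variant and wild type with the CaaX cysteine changed to serine, because the farnesyl membrane anchor may preserve both a rim and slow FRAP recovery despite defective assembly. How much it hides in any given lamin is uncertain, so check both backgrounds before calling a variant normal. Compare each with its own wild type, since anchor loss itself weakens the rim. In lamin A this change also blocks maturation, but lamin C provides a naturally unanchored A-type background.

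4. Titrate doxycycline from about 1 to 100 ng/ml for 24 to 48 hours, aiming at or below endogenous levels by blot. Use tetracycline-free serum and compare cells of similar brightness.

5. Measure rim-to-nucleoplasm ratio, nuclear shape and FRAP in roughly 20 to 30 cells per variant in each of three independent experiments. Assembled lamins exchange over hours, so include long recordings with drift correction.

Allow two months for cloning and pools, two for imaging, and two for confirmation. Start editing by month three, and validate the guides and wild-type tagging earlier, since clones can take two to three months.

Transient expression is useful for checking constructs and spotting gross defects while the pools grow. If endogenous lamin might be rescuing a variant, repeat in knockout cells or after knockdown with a resistant construct. Go straight to editing only if the question narrows to one or two variants, particularly when heterozygous dosage matters.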